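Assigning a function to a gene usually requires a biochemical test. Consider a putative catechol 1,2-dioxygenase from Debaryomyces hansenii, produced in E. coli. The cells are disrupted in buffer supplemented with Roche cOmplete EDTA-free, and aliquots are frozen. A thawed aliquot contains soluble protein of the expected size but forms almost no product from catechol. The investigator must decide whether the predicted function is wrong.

Protective measures can themselves produce this result. The inhibitor cocktail can nearly eliminate activity, and freezing can destroy it independently. Because the evidence rests on a single yeast enzyme, each candidate needs a direct check. Prepare fresh lysates from one pellet with and without cocktail, and promptly follow catechol cleavage at 260 nm. Then expose some inhibitor-free lysate to the original cocktail treatment. Activity that emerges without cocktail and declines with it identifies a functional gene. Question iron loading or annotation only when unfrozen, inhibitor-free material also fails.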